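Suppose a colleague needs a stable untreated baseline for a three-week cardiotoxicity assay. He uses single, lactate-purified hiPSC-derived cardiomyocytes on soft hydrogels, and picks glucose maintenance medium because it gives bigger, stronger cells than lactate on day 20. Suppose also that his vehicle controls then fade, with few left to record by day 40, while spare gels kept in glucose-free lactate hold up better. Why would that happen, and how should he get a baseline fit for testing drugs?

Most people would first seed more cells in the same medium. That would leave more to record, but his controls would still be weakening, and drug effects would be judged in a small, selected remainder.

The flaw is choosing a medium on day 20. In this kind of culture, returning to glucose can give an early gain in size and force, followed by faster weakening and dropout. Continued lactate can sustain force through day 40 in cells that remain measurable.

The reason is unsettled. Lactate-fed cells have higher mitochondrial respiration when assayed in their own medium, so they may be more metabolically mature. It is also possible that the stronger glucose-fed cells pull themselves loose. A missing cell has not necessarily died. Labs also get differing results, so he should check the pattern deliberately.

1. He should divide one purified batch between glucose medium and glucose-free RPMI 1640 containing glutamine, B27 and an initial 4 mM sodium DL-lactate.
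2. On day 17, he should replate each half in its own medium with 5 µM Y-27632 and 5% KnockOut Serum Replacement, withdraw both after 24 hours, and feed every two days.
3. He should follow about 100 vehicle-treated cells per medium at 1 Hz on days 20, 30 and 40, reporting counts, geometric mean force and force relative to day 20.
4. He should tally detached and non-beating cells separately and finish with a live/dead stain.
5. He should size the assay from the retention he sees. Even in lactate, about two thirds can be lost.

If cells mainly detach or both media do poorly, he should fix adhesion first, then try a mixed-fuel or fatty acid medium. If glucose proves equal or better, he should keep it. If lactate better preserves force and retention, and another batch agrees, he should run both controls and drug groups in lactate.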